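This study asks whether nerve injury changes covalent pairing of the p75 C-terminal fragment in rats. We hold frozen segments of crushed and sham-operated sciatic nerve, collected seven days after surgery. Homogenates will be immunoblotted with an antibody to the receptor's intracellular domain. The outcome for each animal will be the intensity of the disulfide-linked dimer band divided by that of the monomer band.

All homogenates will be heated identically in sample buffer containing 1% β-mercaptoethanol. Leaving reductant out could shrink our denominator, because the fragment can smear, probably by aggregating, at the expense of monomer. The conventional 5% could shrink our numerator by breaking the transmembrane Cys257 bond. Because evidence for 1% is limited, we will first run one nerve extract at 0%, 1% and 5% in well-separated lanes to verify that the smear clears and the dimer remains. We will report the concentration used and interpret ratios only as relative differences between groups.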